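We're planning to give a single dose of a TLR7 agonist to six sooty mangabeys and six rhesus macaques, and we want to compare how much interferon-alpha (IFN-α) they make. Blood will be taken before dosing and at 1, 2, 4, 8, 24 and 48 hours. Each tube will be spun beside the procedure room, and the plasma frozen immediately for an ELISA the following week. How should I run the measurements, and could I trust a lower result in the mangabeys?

Your design can be run as it stands. Low IFN-α readings deserve extra suspicion when blood cells are stimulated in culture and stained for intracellular cytokine. In that setting, anecdote suggests that adding brefeldin A late costs sensitivity, and that mangabey plasmacytoid dendritic cells respond much less to SIV after waiting a few hours for processing.

You are measuring protein that was secreted inside the animal, in plasma frozen at collection. No cell has to respond after the draw, and there is no secretion block to schedule. Follow the ordinary procedure.

1. Use the same anticoagulant and centrifuge settings for all animals, and record the actual time of every draw.
2. Freeze the plasma in single-use aliquots at −80 °C, so that repeat assays don't require repeated thawing.
3. Choose an ELISA that recognizes IFN-α from both species, and confirm acceptable spike recovery and dilution linearity in each kind of plasma.
4. Run samples in duplicate with blanks, a standard curve and a shared control on every plate. Keep each animal's series together, and put both species on each plate.
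5. Dilute and repeat any sample above the curve. Report those below the quantification limit as such.
6. Plot concentration against time for each animal, including its predose value. Calculate the peak and the area under the curve.
7. Compare those summaries between species, treating the animal as the unit of replication, and give confidence intervals.

You have no need for a brefeldin A time course or a comparison of fresh and held cells, since neither would test anything in this assay. If the plate controls pass and the mangabey values are consistently lower, conclude that mangabeys have less circulating IFN-α after this dose over the period you sampled.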